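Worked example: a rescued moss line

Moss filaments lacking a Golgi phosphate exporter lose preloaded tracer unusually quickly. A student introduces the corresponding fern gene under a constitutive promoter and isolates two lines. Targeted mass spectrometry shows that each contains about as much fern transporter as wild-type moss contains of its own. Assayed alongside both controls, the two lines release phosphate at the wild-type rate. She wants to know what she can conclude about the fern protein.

Report that the fern protein complements the moss mutant. Show fractional efflux, calculated as released counts over released plus tissue counts, for both lines beside wild type and knockout, with the variation among replicates.

Constitutive promoters complicate this assay when they produce a large excess of transporter, some of which may reach the cell surface and raise efflux again. Here the measured protein abundance is already normal, so that concern does not apply. The ordinary comparison answers her question, and there is no need to rebuild the lines with another promoter.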